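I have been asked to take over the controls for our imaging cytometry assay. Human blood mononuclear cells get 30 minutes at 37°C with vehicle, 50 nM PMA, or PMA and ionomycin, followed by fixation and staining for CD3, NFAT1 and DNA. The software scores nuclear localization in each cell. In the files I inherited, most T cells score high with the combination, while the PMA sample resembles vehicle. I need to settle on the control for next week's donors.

The antibody here is against NFAT1, and that decides the matter. NFAT1 enters the nucleus after calcineurin dephosphorylates it, which takes a rise in calcium. Ionomycin provides that rise, whereas PMA does not.

I would be concerned about these files if we were staining IκBα or phospho-p65. Half an hour of PMA at this dose should turn on NF-κB throughout the T cell gate, so a flat result would send me to check the stock, the bath and the fixative. But we aren't measuring that branch, and a PMA sample resembling vehicle is just what NFAT biology predicts. I have nothing to troubleshoot.

I'll keep the two drugs together as the positive control. For each donor, I'll select focused, single CD3-positive cells, score how closely NFAT1 overlaps the DNA stain, and compare that distribution with vehicle. If the combination clearly moves NFAT1 into the nucleus, the run passes. Next week's work can proceed on the existing protocol.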